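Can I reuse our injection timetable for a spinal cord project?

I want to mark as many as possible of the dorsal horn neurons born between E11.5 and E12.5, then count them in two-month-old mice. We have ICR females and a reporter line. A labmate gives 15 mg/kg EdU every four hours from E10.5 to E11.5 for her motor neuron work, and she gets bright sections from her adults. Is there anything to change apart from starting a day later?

Best answer: Yes, drop to four injections. Close spacing looks attractive because fewer progenitors slip through S phase unlabeled, but you need living adults, and tolerance seems to change with embryonic age. Expect her timetable to lose around 40% of pups on her day and nearly all of them on yours, through stillbirth or abandonment.

Bring the reporter in through the father, and give the ICR mothers 15 mg/kg intraperitoneally at noon on E11.5, 18:00, midnight and 06:00, counting noon on the plug day as E0.5. Pups can survive this, although the rate isn't well established, so watch a few litters through nursing before scaling up. If many die, spread out fewer injections. Don't count on halving each dose, because nobody has disentangled drug toxicity from repeated handling here.

Then check coverage. Cortical subplate gives about five times the labeling of one pulse, but verify the gain in newborn cord against your own single-injection control. In adults, report the fraction of dorsal horn NeuN-positive cells that also contain EdU.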